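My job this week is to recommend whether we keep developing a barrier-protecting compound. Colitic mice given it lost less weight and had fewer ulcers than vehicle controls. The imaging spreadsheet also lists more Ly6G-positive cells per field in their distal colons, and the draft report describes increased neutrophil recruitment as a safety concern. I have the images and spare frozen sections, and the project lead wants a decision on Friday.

Before recommending anything, I must recount with neutrophil elastase, E-cadherin and DAPI, excluding epithelial cells first and accepting only elastase-positive cells among the rest. Distal mouse colonocytes make abundant Ly6G even when healthy, unlike proximal ones. A compound that saves them from ulceration could raise the Ly6G count without recruiting any neutrophils. Subtracting a healthy baseline would fail because the groups retain different amounts of epithelium.

This way of counting has not been benchmarked, so I will try it first on healthy proximal, healthy distal and inflamed tissue, expecting almost no neutrophils in the healthy samples. Then I will compare sections taken equally far from the anus, check some nuclei for ring or lobed shapes, and score intraepithelial cells and crypt abscesses manually. Each mouse gets a total per millimetre of muscularis mucosae, since swelling distorts area.

If the excess survives that recount, the concern stands. If it disappears and the original signal follows rows of epithelium, it gives us no reason to drop the compound.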